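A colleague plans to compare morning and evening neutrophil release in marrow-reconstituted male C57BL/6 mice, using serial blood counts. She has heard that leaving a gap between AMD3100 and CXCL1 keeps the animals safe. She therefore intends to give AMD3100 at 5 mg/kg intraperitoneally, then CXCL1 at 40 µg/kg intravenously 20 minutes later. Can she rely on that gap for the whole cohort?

She should keep the gap. Dosed simultaneously, such mice die rapidly, wild types among them, while on her schedule they show no sign of harm. It is a usable schedule, though another interval might do as well, and the protection could owe something to route. Nor is the picture uniform across labs.

She should therefore dose a few mice at each time of day and stay with them throughout, applying approved humane endpoints. If both sets remain well and mobilize, she should run the comparison with identical spacing morning and evening.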